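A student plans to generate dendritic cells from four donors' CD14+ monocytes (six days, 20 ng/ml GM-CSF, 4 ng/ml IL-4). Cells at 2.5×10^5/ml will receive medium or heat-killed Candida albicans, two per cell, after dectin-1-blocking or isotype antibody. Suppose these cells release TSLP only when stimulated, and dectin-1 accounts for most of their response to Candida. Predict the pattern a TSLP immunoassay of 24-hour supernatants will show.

I'll start with what the cells encounter. Six days in GM-CSF and IL-4 should give immature dendritic cells that express dectin-1. Heat killing exposes β-glucan on the Candida wall, so two yeasts per cell should provide a good particulate stimulus. Antibody added beforehand should reduce receptor engagement, and 24 hours allows secreted TSLP to accumulate.

I do wonder whether differentiation in cytokines gives these cells a capacity for TSLP secretion that dendritic cells in the body lack. That could limit extrapolation to tissues, but the prediction concerns these cultured cells, and every arm shares the same history. To blur the comparison, culture would have to cause substantial release without stimulation, which the premise excludes.

I also consider whether blockade will be complete. Candida engages other receptors, including mannan-binding lectins and Toll-like receptors, and an antibody may leave some dectin-1 available. Those other receptors would need to carry much of the response to hide the effect, whereas dectin-1 is stated to account for most of it. With an effective blocking dose, I'd expect only a modest residual signal.

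My prediction is that medium wells will read at or below the detection limit with either antibody. Candida plus isotype will give the highest TSLP, and Candida plus dectin-1 blockade will give markedly less, removing more than half of the induced signal while probably staying somewhat above baseline. Absolute concentrations will differ among the four donors, but that ordering should hold in each.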